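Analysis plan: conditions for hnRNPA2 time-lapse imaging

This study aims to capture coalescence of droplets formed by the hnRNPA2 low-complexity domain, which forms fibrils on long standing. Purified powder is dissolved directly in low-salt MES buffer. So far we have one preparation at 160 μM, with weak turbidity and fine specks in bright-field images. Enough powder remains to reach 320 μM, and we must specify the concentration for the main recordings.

We will search below 160 μM and select the concentration by observed fusion. Although extra protein increases dense-phase volume at equilibrium, a sticky domain can become trapped as minute, nonmerging droplets. These may scatter little light even far above saturation.

We will prepare 5, 10, 20, 40, 80 and 160 μM, extending downward if the lowest still contains droplets. Final pH will be equalized because acid carried in the powder scales with loading. Ten minutes after each preparation, we will measure diameters and the number of completed mergers divided by the number of contacts. The condition combining readily resolved droplets with the highest merging fraction will be adopted. OD600 will play no part in that choice.

Separately, we will halve the concentration of a 160 μM sample with matching buffer and observe it for several minutes. Larger droplets or increased cloudiness would support reversible stalling. Main recordings will end before thioflavin T fluorescence begins rising.

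Evidence for this behavior is thin and comes from another domain. If ours simply grows and fuses better with concentration, we will go higher.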